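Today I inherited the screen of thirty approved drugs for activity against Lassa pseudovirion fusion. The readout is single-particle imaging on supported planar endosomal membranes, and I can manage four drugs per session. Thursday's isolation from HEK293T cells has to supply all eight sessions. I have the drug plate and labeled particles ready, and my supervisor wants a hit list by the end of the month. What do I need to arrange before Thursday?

Ordinarily I would freeze eight single-use aliquots at −80 °C, but here that could ruin the whole batch. Membranes from thawed endosomes can lose their smoothness and their ability to support fusion while docking stays intact, which looks just like a drug working.

So the endosomes go at 4 °C, and I must tell the person isolating them beforehand. I will book all eight sessions within a fortnight and spread membranes as I go.

On Thursday I will record membrane appearance and baseline efficiency, which is fused over docked. Each session gets the same checks with vehicle, and each drug is scored as 1 − (drug efficiency / that session's vehicle efficiency). If the vehicle particles dock without fusing, I will inspect the bilayer and find out whether the stock froze.

By the end I expect fusion to be down about a quarter, requiring a third more docked particles. That is a rough expectation with little evidence behind it, so my controls will set the actual counts. A much steeper drop, a schedule overrun or confirmation of hits will mean another isolation.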